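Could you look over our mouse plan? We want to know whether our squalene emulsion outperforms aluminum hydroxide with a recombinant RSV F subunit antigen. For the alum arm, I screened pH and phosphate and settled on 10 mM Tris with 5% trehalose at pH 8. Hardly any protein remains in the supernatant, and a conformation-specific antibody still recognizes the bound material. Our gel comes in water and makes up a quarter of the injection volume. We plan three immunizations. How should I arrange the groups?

Two aluminum hydroxide formulations can adsorb the same fraction of antigen and yet immunize very differently. One with little salt can be much weaker, possibly by around tenfold in the antigen dose needed for protection. Your screen left salt untested, so your benchmark could flatter the emulsion.

1. Work out the final ionic strength as I = ½Σcz², where c is each ion's concentration and z its charge. Your Tris gives about 5 mM, falling to about 4 mM once the gel is added. Trehalose is uncharged and adds nothing.

2. Make your main alum candidate in Tris and trehalose with 140 mM NaCl after mixing. This is the change that matters most. Because the gel takes a quarter of the volume, the remainder needs about 187 mM NaCl. PBS is an alternative, although phosphate competes for the gel surface.

3. Repeat the adsorption and epitope assays in each final buffer. Keep a candidate that binds 70–80%, but treat binding below about a fifth as a warning. Look for precipitated protein too.

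4. Fix the mixing and holding times, and check particle size or settling between batches. Aim for consistency, because no best size is established.

5. Hold aluminum constant and test about three antigen doses across a hundredfold range, such as 0.05, 0.5 and 5 µg. Select the benchmark by antibody response across doses, ideally backed by a functional assay. If you can afford just one alum formulation, take Tris with NaCl.

6. Include antigen alone to confirm that the alum helps. Compare alum with the emulsion after each immunization, since a tie after two injections may not hold after three.

Support for the salt effect is limited, and it may differ for your protein. Regard 140 mM as a starting value, and run your present buffer alongside it if you want to measure the difference.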